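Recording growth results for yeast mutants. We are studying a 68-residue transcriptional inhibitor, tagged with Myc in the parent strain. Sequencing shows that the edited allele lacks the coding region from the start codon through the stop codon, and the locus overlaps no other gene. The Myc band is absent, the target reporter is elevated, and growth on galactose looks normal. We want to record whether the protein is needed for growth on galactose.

1. Read the genotype first, because it determines what the cells can make. An early stop can leave an active peptide that escapes the blot and stops working when tagged. Here the entire coding region is gone, so no such peptide exists. Treat the strain as a null and proceed with the ordinary growth comparison.
2. Grow independent cultures of the mutant, its parent and untagged wild type in the same batch of galactose medium. Match their starting densities and preculture conditions, since both can affect the curves.
3. Compare doubling times and final densities, and report their uncertainty. This tells readers how large a defect could have gone unnoticed.
4. File the blot and reporter results with the sequencing record, since both agree with loss of the inhibitor. There is no remaining fragment to test and no need for another null allele.
5. If growth matches, write, "The protein is dispensable for growth on galactose under the conditions tested." Include the medium and temperature, because it may matter elsewhere.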